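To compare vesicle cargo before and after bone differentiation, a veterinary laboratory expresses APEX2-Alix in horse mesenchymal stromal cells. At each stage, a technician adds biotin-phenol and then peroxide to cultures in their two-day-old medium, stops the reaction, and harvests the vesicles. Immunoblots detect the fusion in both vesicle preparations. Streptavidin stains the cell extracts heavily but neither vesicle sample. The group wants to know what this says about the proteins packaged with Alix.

**1. How does this pattern come about?**

Streptavidin reports where tagging succeeded, whereas the immunoblot only locates the enzyme. In a whole culture, cells can be tagged efficiently while released vesicles gain no detectable biotin. Their high dilution is the proposed explanation, though it is unproven. The empty lanes therefore say nothing about cargo, and concentrating the samples further will not rescue them.

**2. What should the technician do differently?**

The vesicles should be pelleted before the reaction. Withdraw untreated medium and clear it at 300 × g for 10 minutes, then 2,000 × g for 20 minutes. Reduce its volume about tenfold by ultrafiltration and precipitate with polymer. Keeping the pellet intact, apply 500 µM biotin-phenol for 30 minutes and then 1 mM H2O2 for one minute. Quench, wash, and only then lyse.

**3. What would show that the change worked?**

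At each differentiation stage, the treated pellet should give a broad smear clearly stronger than a matched pellet without peroxide. This check matters because the approach has only qualitative support, from a human cell line.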